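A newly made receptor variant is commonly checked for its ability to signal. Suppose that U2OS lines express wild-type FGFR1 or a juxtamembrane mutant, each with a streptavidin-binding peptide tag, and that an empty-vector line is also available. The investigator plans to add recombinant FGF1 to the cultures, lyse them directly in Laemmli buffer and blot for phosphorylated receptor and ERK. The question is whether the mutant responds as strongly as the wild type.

FGF1 is appropriate for this experiment. It can cause trouble when ligand recovery is measured on streptavidin-agarose, because it may bind the resin and be mistaken for receptor-bound ligand. FGF2 is the better starting choice in that setting. These cultures, however, go directly into sample buffer. The tag is never used for capture and no resin is present, so the ordinary stimulation procedure applies.

1. Seed all three lines at equal density, allowing a stimulated and an unstimulated well for each.
2. Starve the cells of serum for about six hours to lower basal signaling.
3. Add FGF1 in warm medium. A reasonable starting condition is 50 ng/mL with 10 U/mL heparin for 15 minutes at 37°C. Give unstimulated wells the same medium and heparin.
4. Place the plates on ice, rinse with cold PBS and lyse immediately in Laemmli buffer. Sonicate briefly and heat at 95°C for five minutes.
5. Run samples to be compared on the same gel. Probe for phosphorylated FGFR, total FGFR1, phosphorylated ERK, total ERK and a loading control, keeping signals within the linear range.
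6. Divide each phosphoprotein signal by its corresponding total, and subtract the unstimulated ratio from the stimulated ratio. Express the mutant's increase relative to the wild-type increase. Report basal values too, since a constitutively active receptor may show little further rise.
7. Inspect the ERK response of the empty-vector line to judge how much endogenous receptors contribute.
8. Repeat with independent cultures, and include lower doses and additional times before concluding that the responses are equal.

A weak response does not by itself show a defect in ligand binding or kinase activity. A receptor that fails to reach the plasma membrane cannot meet ligand in the medium, so check surface expression, for example by staining unpermeabilized cells, before assigning a mechanism.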